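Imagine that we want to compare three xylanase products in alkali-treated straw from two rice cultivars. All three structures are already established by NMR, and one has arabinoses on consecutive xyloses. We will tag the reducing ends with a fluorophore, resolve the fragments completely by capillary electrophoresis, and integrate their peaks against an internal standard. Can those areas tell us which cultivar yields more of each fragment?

A peak in a grass xylan profile can contain arabinose and still survive an arabinofuranosidase. With at least one GH62, that happens when single arabinoses occupy consecutive xyloses, although a GH51 exists that takes them off. This matters whenever we identify or count fragments by their disappearance after digestion. In that kind of experiment we would run both enzymes separately and, because not every laboratory sees the same pattern, try them on known structures first.

Now ask where our rice measurement depends on removing arabinose. It never does. We already know what each peak is, and we measure the molecules with their side chains attached. Each labelled molecule carries one fluorophore at its reducing end, however its arabinoses are spaced. An additional digest would only repeat an identification we already have.

So the areas do answer our question. We divide each by the internal standard's area, apply the usual calibration, normalise to the mass of wall material, and compare the cultivars across biological replicates.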